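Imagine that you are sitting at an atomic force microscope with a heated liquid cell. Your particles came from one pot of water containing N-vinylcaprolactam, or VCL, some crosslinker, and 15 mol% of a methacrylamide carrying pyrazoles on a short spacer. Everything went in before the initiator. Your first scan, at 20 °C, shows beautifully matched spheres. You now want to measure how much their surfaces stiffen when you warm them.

What are you pressing on? Most of you will say poly(VCL), because the faster methacrylamide makes a core and the slower monomer coats it. But reacting later does not guarantee joining the particle. With hydrophobic groups so near the backbone, this recipe can produce spheres of almost nothing but comonomer. You could spend a week blaming your cantilever for a response that was never there.

So visit the NMR room first. Weigh some dialyzed, dried particles and add deuterated chloroform and a known amount of standard. Compare integrals per proton, using a clear pyrazole peak, to count the moles of comonomer. Convert that to mass and subtract it from your sample mass. Ignoring crosslinker, the remaining grams divided by 139.2 are your moles of VCL.

If hardly any remains, change the synthesis. A long-spacer methacrylate is your best choice. Giving VCL and crosslinker a three-minute head start also helps, though only partly. We know this for just a handful of pyrazole monomers, so check the composition of whatever you make next.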